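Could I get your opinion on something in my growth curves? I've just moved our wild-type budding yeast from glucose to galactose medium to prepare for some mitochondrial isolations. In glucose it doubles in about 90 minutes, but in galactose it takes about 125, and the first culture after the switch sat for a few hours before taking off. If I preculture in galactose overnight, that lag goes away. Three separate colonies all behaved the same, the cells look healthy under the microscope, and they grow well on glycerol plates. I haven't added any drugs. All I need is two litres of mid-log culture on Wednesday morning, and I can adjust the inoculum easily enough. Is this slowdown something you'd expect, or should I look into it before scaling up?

Yes, that slowdown is expected, and I'd go ahead and scale up. Doubling times of about 90 minutes in glucose and 125 in galactose are normal for wild-type budding yeast. The initial lag happens because glucose represses the GAL genes, and the cells need a few hours to make the enzymes for using galactose. That is why preculturing removes it. Good growth on glycerol also shows that they respire, which is what matters for your preps.

For Wednesday, start a galactose preculture on Monday and dilute it as needed so that it is still in log phase on Tuesday evening. At 125 minutes per doubling, 16 hours gives about 7.7 doublings, or roughly a 200-fold increase. To harvest at an OD600 of 1 at 9 am, inoculate to about 0.005 at 5 pm, which is 10 mL of an OD 1 preculture in two litres.

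Use the same medium and temperature as in your growth curves, and keep the flasks no more than a fifth to a quarter full with vigorous shaking, since aeration matters for mitochondria. Small differences in growth rate add up overnight, so check the OD an hour or two early. If you're running ahead you can harvest then, and if you're behind you can simply wait.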